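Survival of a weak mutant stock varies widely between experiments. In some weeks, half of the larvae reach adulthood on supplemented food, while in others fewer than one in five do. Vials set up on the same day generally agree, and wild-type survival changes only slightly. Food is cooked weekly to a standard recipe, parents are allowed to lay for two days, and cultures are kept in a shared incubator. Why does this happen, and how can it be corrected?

The likeliest cause is larval density. A two-day lay gives very different egg numbers as parental age and condition change, and weak mutants suffer from crowding that wild type tolerates. However, anything shared by one week's vials could give this pattern.

- To fix density, collect eggs for four to six hours from parents aged three to seven days, then transfer 40 first-instar larvae per vial. If the stock is balanced, select mutants using a fluorescent balancer, since healthy siblings outcompete them.
- Food is the next suspect, because cooking and storage alter water content and supplement potency. Cook to a fixed final weight, add fresh supplement below 60 °C, and keep the yeast lot and food age constant.
- Shared incubators can drift enough to affect a marginal stock. Use one shelf with a logger, aiming for 25 °C and 60% humidity.

To separate these, first check whether bad weeks match particular parents, food batches or incubator events. Then split one larval collection between two food batches at 30 and 120 larvae per vial, with four vials each. If neither factor matters and the logger is steady, look for slimy food and restart from bleached embryos.

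Always include unsupplemented mutants alongside, and measure rescue within each week, treating at least three separate weeks as your replicates.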